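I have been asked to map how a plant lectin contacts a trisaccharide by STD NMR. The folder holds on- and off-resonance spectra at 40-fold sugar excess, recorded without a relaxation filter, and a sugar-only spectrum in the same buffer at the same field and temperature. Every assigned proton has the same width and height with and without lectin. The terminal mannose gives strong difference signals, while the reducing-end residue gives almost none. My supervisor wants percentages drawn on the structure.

STD signals arise when sugar picks up saturation from the protein and carries it back into solution. That same exchange can broaden a contacting residue until its STD disappears, which would make a percentage map misleading. Here, though, every proton keeps its free width and height, so nothing has been lost that way. I will calculate (I_off − I_on)/I_off for each proton and set the largest value to 100%, as usual. The reducing end is sharp and barely saturated, so I can report little or no contact detected there.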